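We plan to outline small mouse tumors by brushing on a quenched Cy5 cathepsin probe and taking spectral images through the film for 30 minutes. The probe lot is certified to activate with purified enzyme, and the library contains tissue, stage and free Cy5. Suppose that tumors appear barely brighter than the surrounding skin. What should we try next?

A dead batch is the natural first thought, but the certification makes that unlikely. More telling is the assumption that all brightness in the reporter's channel comes from the event being reported. Light from any other source will make a response seem to extend where it does not. Damaged inner-ear tissue, for example, can brighten with no calcium indicator present, probably because shrinking cells alter its optics, and so exaggerate a calcium wave.

Here the other source is the film of intact probe, which is dim but not dark. A lone dye spectrum assigns most of its light to activation, raising the skin's value, and a useful probe might be abandoned.

Before changing the dose, change the library, because intact probe can differ spectrally from activated probe. Sample skin immediately after brushing for the first, and tumor at maximal activation for the second. Remove each site's autofluorescence, then unmix with both references alongside tissue and stage. Skin should now fall mainly in the intact channel. The improvement cannot be promised, so compare contrast with and without that component.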